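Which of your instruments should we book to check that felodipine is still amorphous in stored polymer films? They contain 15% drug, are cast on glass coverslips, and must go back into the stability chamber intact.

Book a polarized light microscope, ideally with a confocal Raman microscope afterwards to identify anything suspicious. I don't have instruments or access to your facility's list, but both are common and can examine films intact on their coverslips.

Scan each film between crossed polarizers with a 10× objective, then at 20× or 50×, including edges and scratches. Amorphous film stays dark, while crystals appear as bright specks, needles or spherulites, often well before X-ray diffraction detects them. Dust and strained polymer can also look bright, so compare with a drug-free film.

For Raman, start at 785 nm with a few milliwatts, focusing within the film to limit the glass background. Compare suspect spots with crystalline felodipine and a fresh film, looking for sharper, shifted bands. Check the whole spectrum before dismissing a bright spot, since a different polymorph from your reference could share a band position with amorphous drug. Test the power on a spare first.

If the films have turned too cloudy for microscopy, X-ray diffraction on the intact coverslip is the fallback, though it can miss early crystallization at 15% loading.

Felodipine is light sensitive, so carry the films in a closed, dark container and keep their time out short. Photograph the same positions at each time point so you can tell growing crystals from dust.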